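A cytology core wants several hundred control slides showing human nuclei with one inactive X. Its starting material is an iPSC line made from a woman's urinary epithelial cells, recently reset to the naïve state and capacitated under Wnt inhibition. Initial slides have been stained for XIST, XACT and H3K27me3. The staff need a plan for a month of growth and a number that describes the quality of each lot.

Most people would continue Wnt inhibition with XAF (XAV939, Activin A, FGF2) and count single XACT spots. But consider how the signals arise. XIST coats the inactivating chromosome and recruits H3K27me3, while XACT sometimes stays on. Erosion removes the first two marks. Biallelic XACT therefore occurs in both states, which gives:

Eroded fraction = nuclei lacking both domains and showing biallelic XACT / all nuclei scored.

To keep this fraction low, grow in E8, since XIST fades faster in XAF. That preference rests on limited observation, so compare every lot with the initial slides.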